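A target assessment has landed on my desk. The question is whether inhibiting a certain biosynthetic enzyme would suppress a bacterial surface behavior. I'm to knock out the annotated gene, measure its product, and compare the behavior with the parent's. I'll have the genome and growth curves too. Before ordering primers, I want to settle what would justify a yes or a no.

A yes is easy, since any knockout that reduces the behavior keeps the family in play. A no requires every copy. In passaged Acinetobacter baumannii AB5075, losing ppk1B cuts starvation polyphosphate while biofilm and motility persist. The ppk1A mutant shows the opposite pattern. Other labs' results are mixed, so I'll have to check my own strain.

I'll find paralogs by protein similarity and list other enzymes making the product. Each paralog's mutant gets product, behavior and growth measurements, even if its product looks normal. I'll run fresh and passaged cultures beside parents matched for history and any phase variation.

Is this sure to find a target? No. It keeps me from overlooking a copy, but whether the split extends to other enzyme families is unsettled. A defect could also come from neighboring genes or a background change. Complementation is the first thing to try, with no guarantee of rescue.

If all single mutants keep the behavior, I'll make the combined mutant, and say no only if it keeps the behavior too.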